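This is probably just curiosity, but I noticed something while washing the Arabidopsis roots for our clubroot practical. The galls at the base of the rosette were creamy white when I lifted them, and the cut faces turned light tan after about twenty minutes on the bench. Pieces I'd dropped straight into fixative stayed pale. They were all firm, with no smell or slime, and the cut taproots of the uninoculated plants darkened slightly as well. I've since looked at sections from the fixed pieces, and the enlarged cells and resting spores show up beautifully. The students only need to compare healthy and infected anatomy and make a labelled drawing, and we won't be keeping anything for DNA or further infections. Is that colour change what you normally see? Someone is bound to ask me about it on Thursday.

Yes, that's normal. Cutting breaks cells open and lets phenolic compounds mix with enzymes such as peroxidases, which oxidise them to brown products in air. It is much like the browning of a sliced apple.

Your own observations fit nicely. The fixed pieces stayed pale because fixative stops the enzymes, and the uninoculated taproots darkened too, so it is a general wound response. Galls may show it more because they have a larger, fleshier cut face and infection can alter their phenolic content. Rotting galls would be soft and often smelly, whereas yours are firm and section well, so there's nothing to change.

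On Thursday you could say, "The root browns where we cut it, just as an apple does. The signs of clubroot are the swelling, the enlarged cells and the spores inside them."

If you'd like the fresh specimens to look their best, keep them whole on damp paper and cut them just before viewing. A gall cut half an hour earlier, set beside a freshly cut one, would answer the question for the whole class.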